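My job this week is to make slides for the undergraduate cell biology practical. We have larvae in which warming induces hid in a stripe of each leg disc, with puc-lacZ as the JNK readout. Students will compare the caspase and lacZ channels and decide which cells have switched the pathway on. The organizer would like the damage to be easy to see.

A dramatic wound could teach them the wrong answer. With 16 hours of heat plus recovery, cells deep in apoptosis can lose lacZ, and students would credit only survivors. Fixing straight after a brief pulse would show little, since lacZ lags caspase by hours. I'll accept less damage and try six hours at 30 °C plus six at 18 °C to label both groups. Those are rough wing disc timings, so before mounting the class set I'll check legs after 0, 6, 12 and 24 hours of recovery, beside equally warmed controls without hid.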